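Judging from tissue blood flow days after surgery, one might call the customary aortic clip in pregnant rats a moderate restriction. In fact it nearly stops aortic flow on placement. The later figure probably describes a circulation that has adapted to the obstruction.

Two T cell receptors can likewise seem equally sensitive after overnight stimulation. At four hours one induces much more of the activation marker CD69, but as the response saturates the other closes the gap. The mechanisms differ, yet in each case elapsed time shrinks the effect of interest.

**Exercise.**

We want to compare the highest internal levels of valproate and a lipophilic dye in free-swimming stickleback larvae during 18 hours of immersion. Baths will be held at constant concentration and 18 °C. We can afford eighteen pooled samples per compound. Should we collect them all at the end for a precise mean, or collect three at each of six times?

**Solution.** The first design stakes everything on the final state, although biological adjustment can flatten an earlier extreme. The bath resembles the clip, a fixed treatment whose internal effect may change. The two compounds resemble the receptors, since their separation depends on when we look. Drug levels can also fall by different amounts, so their order could even reverse. We might obtain a very precise but wrong ranking, and simply moving to one early time would not locate both peaks.

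A fixed bath does not assure a plateau inside a larva. In week-old zebrafish, valproate can stand at about 2.5% of the bath after one hour and 0.8% after eighteen. Metabolism is only a suggested cause, and results elsewhere are mixed, so treat a decline in sticklebacks as a possibility to check. Take the second design, sampling at 5 and 30 minutes and 1, 3, 8 and 18 hours on three days. Calibrate in larval matrix from 0.1% to 10% of the valproate bath, and past 100% for the dye, then compare the highest points.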